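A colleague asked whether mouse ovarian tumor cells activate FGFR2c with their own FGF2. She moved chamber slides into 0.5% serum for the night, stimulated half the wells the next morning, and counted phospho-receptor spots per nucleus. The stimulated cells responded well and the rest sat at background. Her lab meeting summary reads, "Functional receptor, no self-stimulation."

The conclusion is premature. Starvation can remove the cells' own FGF2 while sparing their response to added ligand. She should test in 10% serum, with and without an FGFR inhibitor, run 16-hour 0.5% wells alongside, and stain unstimulated cells from both conditions for FGF2. If ligand and inhibitor-sensitive spots drop together, starvation may have concealed a loop. Reports vary between labs, and some FGF loops survive serum withdrawal, so she must check these cells. Her negative stands only if they retain their FGF2.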